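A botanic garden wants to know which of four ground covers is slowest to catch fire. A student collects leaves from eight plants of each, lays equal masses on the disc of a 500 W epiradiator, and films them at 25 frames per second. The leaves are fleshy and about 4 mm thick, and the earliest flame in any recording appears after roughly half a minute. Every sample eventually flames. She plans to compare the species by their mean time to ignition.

**1. When does laying leaves on the disc spoil such a comparison?**

It does so when the fuel heats almost as fast as it can be put down. Fine grass blades can flame on contact with a 500 W disc, so every species scores about zero. Such material needs gentler heating, on wire mesh about 1 cm above the disc at 370–400 °C.

**2. Does that concern apply to these ground covers?**

It does not. Thick, watery leaves take time to warm and dry, and even her quickest sample needed about 30 s, or 750 frames. A fraction of a second spent positioning it hardly matters. She should keep her measurements, since weaker heating would only lengthen the runs and might prevent flaming.

**3. How should she finish the work?**

She should count frames from placement to first flame and divide by 25. With plants as replicates, she can run a one-way analysis of variance, check the residuals, and report species differences with confidence intervals. Her conclusions will describe leaves at their collection moisture, and claims about whole plants would require whole-plant burns.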